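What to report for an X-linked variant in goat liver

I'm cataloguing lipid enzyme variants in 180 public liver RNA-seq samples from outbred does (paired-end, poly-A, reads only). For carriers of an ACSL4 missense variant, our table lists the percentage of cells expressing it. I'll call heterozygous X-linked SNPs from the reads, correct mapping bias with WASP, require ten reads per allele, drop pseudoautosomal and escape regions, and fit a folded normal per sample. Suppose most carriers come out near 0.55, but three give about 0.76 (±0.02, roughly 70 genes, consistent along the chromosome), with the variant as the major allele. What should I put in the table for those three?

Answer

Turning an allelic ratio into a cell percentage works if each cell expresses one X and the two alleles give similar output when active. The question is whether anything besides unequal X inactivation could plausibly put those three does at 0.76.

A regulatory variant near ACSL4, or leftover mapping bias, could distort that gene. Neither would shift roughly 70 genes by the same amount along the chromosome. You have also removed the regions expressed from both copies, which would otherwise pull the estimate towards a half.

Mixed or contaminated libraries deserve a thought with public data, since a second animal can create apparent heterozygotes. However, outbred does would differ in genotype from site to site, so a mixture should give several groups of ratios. Would your fit reveal those groups, though? In an equal pool of two does, the commonest apparent heterozygote pairs one heterozygous animal with one homozygous animal, giving 0.75. Such sites lie all along the X and survive WASP, and counting noise can blur them with the rest. A tight 0.76 could therefore arise without any skew.

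The autosomes separate these explanations, because X inactivation leaves them balanced and a mixture shifts them too. I would hold the three entries and run the identical pipeline on two autosomes close to the X in size. If both fit below about 0.60, allowing for folding noise, enter approximately 76% of cells. Otherwise, report only X-linked allelic imbalance and mark the cell percentage as not estimable.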